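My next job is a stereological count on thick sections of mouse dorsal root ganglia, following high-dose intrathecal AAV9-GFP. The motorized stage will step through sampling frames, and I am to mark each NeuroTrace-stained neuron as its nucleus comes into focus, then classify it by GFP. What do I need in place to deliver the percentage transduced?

My counts arise from what NeuroTrace stains, and in these ganglia some intensely green neurons stay unstained. Even perfect sampling could therefore read low.

I'll keep marking on NeuroTrace, then revisit the brightest ganglia without GFP saturation, adding unstained green neurons with visible nuclei to both tallies. If my conclusion shifts, I'll try that everywhere and give both numbers, since the unvalidated correction might overcorrect.

Satellite nodules also replace some neurons, so I'll score hematoxylin and eosin slides blind for nodules and infiltrates. Finding lesions, I'll label my result "of surviving neurons."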